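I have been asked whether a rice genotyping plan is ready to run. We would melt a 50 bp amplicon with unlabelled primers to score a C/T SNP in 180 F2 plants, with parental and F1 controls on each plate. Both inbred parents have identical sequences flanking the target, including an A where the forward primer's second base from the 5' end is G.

Overlapping homozygotes would be the obvious worry, but that mainly affects A/T and G/C SNPs, and ours is C/T.

What catches my eye is an imperfect binding site ahead of a copying step. Members of a mixture that bind less well get underrepresented, much as good RNA switches are lost from a selection when their folding blocks attachment to the capture strand. In a melting assay, even a 5' mismatch can make a heterozygote resemble the homozygote of the perfectly matched allele, probably because that allele gets a head start.

But which allele would get the head start here? Every chromosome in this cross carries the same A, so the primer meets an identical site on each. Any delay applies equally to C and T and leaves their ratio alone. I will keep the primers, run the plates with the planned controls, and call the three genotypes normally.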